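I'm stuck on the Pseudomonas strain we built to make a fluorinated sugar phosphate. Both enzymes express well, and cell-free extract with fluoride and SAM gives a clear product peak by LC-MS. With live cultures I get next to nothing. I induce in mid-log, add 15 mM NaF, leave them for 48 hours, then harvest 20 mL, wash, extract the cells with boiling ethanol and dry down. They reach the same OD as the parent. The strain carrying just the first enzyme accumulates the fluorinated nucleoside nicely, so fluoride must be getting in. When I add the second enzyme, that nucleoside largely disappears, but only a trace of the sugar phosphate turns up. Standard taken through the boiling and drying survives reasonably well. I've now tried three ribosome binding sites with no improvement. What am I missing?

My best bet is that your product is in the medium you're discarding, still phosphorylated. The disappearing nucleoside suggests that the second enzyme works in vivo. Fluoride can damage Pseudomonas membranes despite a normal OD, so charged products may leak out, though export is also possible.

Run your LC-MS method on the supernatant first, with standards in spent medium down to submicromolar levels. Then compare total amounts in medium, wash and extract at about 2, 6, 24 and 48 hours, with the first-enzyme strain as a control. If it's mostly outside, harvest the medium. To check membranes, compare propidium iodide staining after 24 hours with NaF, equimolar NaCl and neither.

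If product is still missing, run fluorine NMR on concentrated fractions from a larger culture to see the major fluorinated species without needing standards.

- If free fluorosugar appears, phosphatases are the likely cause. Harvest earlier or try rephosphorylating it with a suitable kinase, checking which isomer you get. Knockouts are slower because phosphatases overlap.
- If other fluorinated compounds appear, the host is metabolising it. Pseudomonas readily oxidises sugars, so test a gcd deletion if you find a sugar acid. Methionine salvage enzymes could also consume the phosphate, making mtnA a candidate. Handle these samples as though they contain toxic fluoroacetate.
- If the phosphate appears only early or in the wash, change the harvest. Filter quickly, skip washing and drop the filter straight into hot ethanol.

Also spike standard into a finished extract, since surviving boiling doesn't exclude ion suppression. If turnover proves hard to stop, accumulate the nucleoside in your first strain and convert it with the purified second enzyme.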